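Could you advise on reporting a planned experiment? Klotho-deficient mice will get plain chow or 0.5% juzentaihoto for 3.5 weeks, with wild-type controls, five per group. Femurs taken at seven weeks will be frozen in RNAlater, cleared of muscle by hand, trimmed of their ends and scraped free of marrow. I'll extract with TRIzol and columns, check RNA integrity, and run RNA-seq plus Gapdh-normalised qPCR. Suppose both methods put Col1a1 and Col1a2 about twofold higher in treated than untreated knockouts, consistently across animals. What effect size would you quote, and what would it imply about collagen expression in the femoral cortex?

Hand cleaning can leave muscle behind, particularly after RNAlater has dehydrated and toughened it, and muscle does contain collagen-producing fibroblasts. However, growing bone is far richer in type I collagen transcripts, so a remnant would add little. Its main effect would be dilution with other RNA, including abundant Gapdh. That could bias qPCR alone fairly easily, but a twofold difference in RNA-seq would require roughly half the untreated libraries to be muscle while the treated ones were clean. This is unlikely across consistently dissected animals, and Acta1, Ckm and Myh4 reads would make it obvious.

The blade also does more than remove muscle and marrow. Scraping takes some periosteal and endosteal osteoblasts, leaving osteocytes and whichever surface cells remain attached. Since osteoblasts express collagen strongly, this defines which cells are sampled. With the same preparation in both knockout groups, though, a consistent twofold difference in retention is less likely than a real difference in the tissue.

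The chemistry could also cause losses. RNAlater penetrates mineralised tissue slowly, thawing gives nucleases an opportunity, and bone mineral can bind RNA during TRIzol extraction. These mainly affect yield and integrity, and the latter is being checked. Neither mineral binding nor the columns should favour collagen messages in one group enough to double their share.

The effect to quote is therefore about twofold, a log2 fold change near 1, for each gene in treated versus untreated knockouts, with confidence intervals and the two methods reported separately. It implies that juzentaihoto raises the relative abundance of type I collagen mRNA in the marrow-depleted femoral cortex. That could reflect more active osteoblasts or more transcript per cell, and does not itself establish greater collagen deposition or bone strength. The wild-type values will show whether the rise represents restoration towards normal.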